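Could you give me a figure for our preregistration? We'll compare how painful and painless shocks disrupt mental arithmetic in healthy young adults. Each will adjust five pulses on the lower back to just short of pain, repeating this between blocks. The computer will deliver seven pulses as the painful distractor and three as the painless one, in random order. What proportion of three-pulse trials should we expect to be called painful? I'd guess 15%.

Practice at arithmetic might seem the main threat, but random ordering spreads it over both distractors.

Your guess carries a rating from a setting where people control the stimulus into one where it takes them by surprise. Control and anticipation probably ease pain, and neighbouring painful events may amplify it. Your painless distractor could therefore often hurt, so you'd be comparing two pains and might underestimate the cost of pain itself.

Be prepared for a majority. In conditioning tasks, self-set currents can make roughly three quarters of such trials painful, despite the lower target and two fewer pulses, and readjusting between blocks doesn't remove the excess. The evidence is limited and arithmetic may change the figure, so pilot your actual task before registering one. Start with a single pulse as the painless distractor, at a current set to −5 or lower on a −50 to +50 scale. Check in every block that it is rated below zero, and that seven pulses are rated above.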